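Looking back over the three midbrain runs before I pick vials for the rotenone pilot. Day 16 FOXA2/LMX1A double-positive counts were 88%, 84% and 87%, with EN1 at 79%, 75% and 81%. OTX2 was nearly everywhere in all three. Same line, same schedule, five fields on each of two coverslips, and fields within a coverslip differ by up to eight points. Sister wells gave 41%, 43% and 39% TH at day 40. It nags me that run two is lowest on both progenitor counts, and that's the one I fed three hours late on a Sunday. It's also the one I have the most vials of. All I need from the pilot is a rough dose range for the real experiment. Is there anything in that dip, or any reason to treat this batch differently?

There's nothing in that dip to act on, so I'll use run two. It trails the others by three to six points, while fields on a single coverslip differ by up to eight. Being lowest on both counts isn't two separate warnings, because those markers label largely the same cells. By day 40, its TH yield was as good as the others at 43%, and a feed three hours late is within ordinary handling.

Having the most vials makes it the best choice, since the pilot and the real experiment can share a batch. For the pilot:

- I'll set aside the main experiment's vials first, then match its planned density, medium and neuronal age, since antioxidants and glucose affect rotenone sensitivity.
- I'll run eight half-log doses from 1 nM to about 3 µM in triplicate, with DMSO matched at 0.1% or less, including vehicle wells. Unless the real experiment needs another duration, I'll read at 48 hours.
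- I'll make dilutions fresh and protect them from light, because rotenone degrades and sticks to plastic.
- I'll count surviving TH-positive cells and total nuclei, since overall viability could hide selective loss in a culture that's about 40% TH.

Then I'll center the real doses on whatever halves the TH count, with runs one and three as independent replicates.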